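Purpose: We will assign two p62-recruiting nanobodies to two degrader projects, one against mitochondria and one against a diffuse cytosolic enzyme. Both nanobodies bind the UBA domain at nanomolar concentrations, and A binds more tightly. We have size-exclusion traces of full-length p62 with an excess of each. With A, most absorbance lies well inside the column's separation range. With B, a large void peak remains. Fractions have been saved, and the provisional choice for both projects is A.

The depleted void with A is the important observation, since added nanobody mass alone cannot make p62 elute later. UBA binding can disrupt oligomers despite an intact PB1 domain, so we will assign binders by assembly state before affinity.

We will run p62 alone and the assembly-defective K7A/D69A mutant as references, then titrate each nanobody to an excess over subunits, with free binder well above its dissociation constant. Gels will cover the void through free nanobody. Full-length p62 recovered near the mutant indicates disassembly, whereas fragments or missing protein suggest proteolysis or precipitation. Negative-stain particle counts will confirm the assignment.

If A disrupts assembly, we will try it only for mitochondria, whose surfaces can cluster many receptors and their LC3-interacting motifs. The diffuse enzyme cannot do this, so it gets B, provided B co-elutes with intact oligomers.

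This reasoning rests on one characterized nanobody, and the necessary cargo density is unknown. We will therefore test both degraders on soluble, oligomeric and mitochondrial mCherry-GFP reporters, scoring red-only puncta and protein loss. Controls will include a direct p62 fusion and cells lacking p62 or ATG5.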